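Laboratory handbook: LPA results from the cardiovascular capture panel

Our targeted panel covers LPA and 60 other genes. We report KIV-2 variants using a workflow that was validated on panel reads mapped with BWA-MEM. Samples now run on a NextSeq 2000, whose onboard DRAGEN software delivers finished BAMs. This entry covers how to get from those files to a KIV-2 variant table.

Most people would first extract KIV-2 reads from the delivered BAM. However, DRAGEN has already divided reads between the repeat and its neighbors, and realignment to one unit cannot reverse that.

1. Obtain complete paired FASTQs, because relevant reads may have been placed elsewhere.
2. Remap them to the whole genome with our validated aligner, version, options and reference, because our accuracy estimate depends on these.
3. Only then extract, realign and call, so that read selection matches the validation.
4. Keep remapping unless a subset processed both ways gives matching calls, because equivalence cannot be assumed.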